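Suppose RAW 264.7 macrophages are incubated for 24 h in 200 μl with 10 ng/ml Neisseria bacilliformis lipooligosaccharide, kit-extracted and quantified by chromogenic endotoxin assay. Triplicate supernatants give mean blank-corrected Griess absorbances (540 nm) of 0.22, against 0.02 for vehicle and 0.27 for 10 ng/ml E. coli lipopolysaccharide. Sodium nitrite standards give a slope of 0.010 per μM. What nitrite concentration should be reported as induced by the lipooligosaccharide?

Consider what your macrophages experience over the day. Within minutes, the lipooligosaccharide engages TLR4 and MD-2. Over the next several hours the cells make inducible nitric oxide synthase, and they then release nitric oxide for the rest of the incubation. Each molecule is short-lived, but a substantial share becomes nitrite, which is stable in neutral medium and survives the transfer to the Griess plate. You are reading an accumulated product, so the cells needn't still be at peak activity at 24 h. Some becomes nitrate and goes unseen, but that doesn't affect a result reported as nitrite.

The cells also meet whatever the kit extracted alongside the lipooligosaccharide, and lipoprotein or bacterial DNA could stimulate them through TLR2 or TLR9. The dose makes this an unlikely explanation, though. Contamination of a few percent would supply only a few tenths of a nanogram per millilitre. Bacterial DNA generally needs roughly microgram-per-millilitre levels, so even a much dirtier extract would fall short. Lipoprotein is more potent and could contribute a little, but traces would have to drive a response approaching that of your E. coli control while an endotoxin-active dose of lipooligosaccharide did almost nothing. That would mainly need testing if you wanted to claim exclusive TLR4 signalling.

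With your slope, the treated supernatants contain 0.22/0.010 = 22 μM nitrite and the vehicle supernatants contain 2 μM. The E. coli control contains 27 μM, or 25 μM above vehicle. These are ordinary values for RAW 264.7 cells and lie within the usual linear Griess range. With standards and samples handled alike, no correction for the 200 μl volume is needed.

Report 20 μM nitrite induced above vehicle (22 μM total) after 24 h with 10 ng/ml of the lipooligosaccharide preparation, as quantified by endotoxin assay.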